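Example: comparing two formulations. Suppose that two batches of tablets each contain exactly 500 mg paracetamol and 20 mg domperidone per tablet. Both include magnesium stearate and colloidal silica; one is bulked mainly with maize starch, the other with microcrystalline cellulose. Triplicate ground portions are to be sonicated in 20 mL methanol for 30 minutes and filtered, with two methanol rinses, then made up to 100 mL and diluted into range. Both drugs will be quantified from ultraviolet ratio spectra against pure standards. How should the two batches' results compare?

The detail to notice is that the standards contain pure drug, whereas the samples have been in contact with two different fillers. Domperidone is the more vulnerable measurement, since there is 25 times less of it than paracetamol. For the batches to disagree, one filler would have to contribute ultraviolet signal or hold back appreciably more drug than the other.

Neither is likely under these conditions. Maize starch and microcrystalline cellulose are both practically insoluble in methanol and lack significant chromophores at the wavelengths used, so filtration removes them. Particles could scatter light, but a clear filtrate diluted many times over leaves very little to do so. Colloidal silica is also insoluble, and any magnesium stearate that dissolves absorbs negligibly in this region. Both of those ingredients are common to the two batches anyway.

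Retention should also be small. Grinding and 30 minutes of sonication expose the drugs thoroughly, methanol competes well for polar binding sites, and starch does not form a trapping gel in methanol as it can in hot water. The two rinses recover drug left in the wet residue.

The two batches should therefore give the same results within ordinary analytical scatter, roughly a couple of percent, with each close to 500 mg paracetamol and 20 mg domperidone per tablet. Changing from starch to cellulose should produce no meaningful difference.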